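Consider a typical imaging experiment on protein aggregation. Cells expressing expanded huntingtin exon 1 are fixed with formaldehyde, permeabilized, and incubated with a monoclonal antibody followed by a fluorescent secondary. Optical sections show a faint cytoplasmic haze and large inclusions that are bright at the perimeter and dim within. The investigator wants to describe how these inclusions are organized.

Begin with what makes a pixel bright. As a rough bookkeeping device:

Signal ≈ protein present × antibody access × epitope availability × binding efficiency.

A dim center means that at least one factor is small. Blaming dense packing selects access without evidence, and calling the inclusion hollow selects protein without evidence. One measurement cannot separate the factors.

Now add a second IgG to the same inclusion. The protein is identical, and a barrier based on size should hinder both antibodies similarly. If the second fills the first one's ring, neither missing protein nor general exclusion explains the darkness well. That leaves differences in the epitopes offered by rim and core. Such filling can occur even when both antibodies target the proline-rich domain.

The procedure follows from this reasoning.

1. Look up the exact epitope. Mixed-segment and C-terminal antibodies tend to mark rims and diffuse protein. Pure proline-repeat antibodies can mark interiors. Those against the hydrophobic face of the N-terminal helix mark inclusions weakly.

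2. Apply a rim antibody and a proline-repeat antibody together, from different hosts so that the secondaries distinguish them. Include untransfected cells.

3. Use no retrieval, because it could change the factors being separated.

4. Test several clones, because binding varies with clone, glutamine length and specimen.

5. Profile both channels through each center. Since either antibody may miss inclusions, take all objects seen by either and score each channel as ringed, filled or unlabeled.

6. Report a filled ring as a difference in epitope availability. If only rings appear, leave penetration, masking and epitope loss open. A fluorescent tag can confirm the protein factor, but says nothing about access.

The last factor also explains why brightness measures neither amount nor a particular fold: crowded epitopes probably let both antibody arms hold on.

The supporting evidence is mainly qualitative and comes from few systems. The molecular cause is unknown, and access may still be limiting elsewhere, so run the comparison in each new preparation.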